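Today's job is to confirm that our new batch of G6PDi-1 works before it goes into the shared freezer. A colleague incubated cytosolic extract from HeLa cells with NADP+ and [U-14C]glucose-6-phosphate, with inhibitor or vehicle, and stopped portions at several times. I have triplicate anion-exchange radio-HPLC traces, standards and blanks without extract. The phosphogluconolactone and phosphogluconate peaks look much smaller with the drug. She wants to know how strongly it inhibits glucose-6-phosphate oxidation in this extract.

I should read the smaller peaks as inhibition and calculate it from the initial rates in the usual way.

I would hesitate if we were carrying a glucose-6-phosphate result over to cells labelled with FDG. There, G6PDi-1 and DHEA can increase uptake and the oxidised fluorinated products, although G6PD knockdown reduces those products and H6PD knockdown hardly affects them. Reports vary between laboratories, so anyone doing that experiment should check their own model with FDG-6-phosphate assays and separate knockdowns.

Her substrate, however, is glucose-6-phosphate itself, and the carbon label leaves its chemistry essentially unchanged. She supplied it directly to an extract, so uptake cannot contribute. The reaction she measured is exactly the one she is asking about.

My steps are these:

1. I will match the substrate and product peaks to the standards and subtract background.
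2. I will add the lactone and acid areas, because one hydrolyses to the other, and include any downstream labelled products.
3. I will divide that sum by the total peak area, subtract the fraction in the blank and multiply by the starting amount of substrate.
4. I will plot product against time, fit the early linear portion, where little substrate has been used, and divide each slope by the amount of protein.
5. I will calculate percentage inhibition as 100 × (1 − treated rate ÷ vehicle rate) and give the spread across replicates.

The report should list the inhibitor, substrate and NADP+ concentrations, since the percentage applies to those conditions. If the treated rate is clearly lower, I will tell her that the batch works and put it in the freezer. Her question needs no fluorinated substrate or knockdowns, and I can answer it from the traces already on my desk.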